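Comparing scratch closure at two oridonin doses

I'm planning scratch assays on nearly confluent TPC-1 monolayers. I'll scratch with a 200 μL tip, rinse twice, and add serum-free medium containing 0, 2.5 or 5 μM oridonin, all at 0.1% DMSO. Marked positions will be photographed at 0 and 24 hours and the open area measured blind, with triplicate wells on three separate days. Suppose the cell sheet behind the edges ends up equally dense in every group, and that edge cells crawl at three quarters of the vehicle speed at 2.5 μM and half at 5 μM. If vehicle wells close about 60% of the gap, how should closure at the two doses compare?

Expect roughly 45% closure at 2.5 μM and 30% at 5 μM, against 60% with vehicle. That leaves about 55% and 70% of the original gap open at the two doses.

While the edges remain apart, the area covered is proportional to how far they advance. With similar starting widths and the same 24 hours, three quarters of the speed gives three quarters of the closure, and half the speed gives half. Vehicle wells still have 40% of the gap open, so complete closure will not compress the differences.

Oridonin can kill cells or slow their division, which could mimic slower migration by leaving fewer cells to fill the scratch. A loss large enough to matter should thin the sheet, however, and yours is equally dense in every group. Serum-free medium also limits division, and the slowing you describe is in the crawling itself. The result would therefore reflect a dose-dependent reduction in migration, with 5 μM wells closing about two thirds as much as 2.5 μM wells.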